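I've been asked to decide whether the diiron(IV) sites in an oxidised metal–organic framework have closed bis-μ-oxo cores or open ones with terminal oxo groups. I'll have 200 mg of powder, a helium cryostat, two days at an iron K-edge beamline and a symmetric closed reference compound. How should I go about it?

Comparing pre-edge areas would be quickest, but then identity hangs on a single quantity, and unlike things that coincide in that quantity get one name. On blots for glutamate chains, an unidentified protein running between the two tubulins is easily scored as tubulin.

My impostor would be a lopsided closed core. Its uneven bridges could brighten the pre-edge, and I'd announce a terminal oxo that isn't there.

Such distortion can roughly quadruple a calculated area, reaching open-core values. The evidence is one enzyme model, so I can only suspect it in a framework. I'll model symmetric closed, distorted closed and open sites, collect EXAFS for the Fe–Fe distance, and save powder for Mössbauer. Subject to those calculations, similar irons at least 3.2 Å apart would support opening, while very different irons near 2.8–3.0 Å would support distortion.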